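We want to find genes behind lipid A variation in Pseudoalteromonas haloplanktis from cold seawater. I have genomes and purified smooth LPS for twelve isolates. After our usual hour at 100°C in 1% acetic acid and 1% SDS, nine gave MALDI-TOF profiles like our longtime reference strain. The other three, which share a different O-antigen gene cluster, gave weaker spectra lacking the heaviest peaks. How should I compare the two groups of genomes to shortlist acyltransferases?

First make sure that the groups really differ in lipid A. Your three unusual isolates might also have a different core and resist hydrolysis. You would then be seeing only what was released most easily, with no warning from the intact LPS, which MALDI-TOF hardly detects. Your gene search would end up tracking ease of cleavage. Such resistance is thinly documented and its cause is unproven, but spare LPS and a day or two will let you test for it.

1. Repeat your usual treatment on a little LPS from all twelve, including a strain you know cleaves well.

2. For each, load three SDS-PAGE lanes: the hydrolysate, the same amount untreated, and untreated LPS diluted 1:10. Silver-stain the gel. If the treated ladder is dimmer than the diluted one, about nine tenths or more has cleaved. Everything else depends on this result.

3. For stubborn isolates, raise acetic acid and SDS to 2% each, hold at 100°C, and run hourly samples on a gel through four hours. If bands remain, repeat with both at 4%.

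4. Remake the lipid A using the mildest combination that eliminates the ladder. Leave cooperative isolates on your present recipe to avoid needless damage.

5. Wherever you increased the treatment, purify a fresh LPS batch and cleave it another way, such as with 1 M acetic acid at 100°C for 1.5 to 4 hours. Check that the spectra agree.

6. Look for missing acyl chains and drops of 80 Da for phosphate or 131 Da for aminoarabinose. Put a readily cleaved isolate through both the usual and harsher treatments, because two acid procedures can share an artifact. Record the conditions beside every profile.

Now regroup the isolates. If the heavy peaks have appeared, the original split was probably a preparation effect. If they remain absent after verified cleavage, and the control retains them, search for acyltransferases missing or altered in those three genomes.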